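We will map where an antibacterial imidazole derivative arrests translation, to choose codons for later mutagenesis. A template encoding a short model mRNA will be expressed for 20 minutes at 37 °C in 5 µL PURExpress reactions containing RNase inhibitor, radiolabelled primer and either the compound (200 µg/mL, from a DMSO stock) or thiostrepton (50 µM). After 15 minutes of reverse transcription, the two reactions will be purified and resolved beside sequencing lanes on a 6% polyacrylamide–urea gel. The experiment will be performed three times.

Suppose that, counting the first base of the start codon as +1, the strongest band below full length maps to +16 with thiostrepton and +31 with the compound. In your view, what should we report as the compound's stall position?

Your thiostrepton band sets the register. It holds ribosomes with the start codon in the P site, and reverse transcriptase stops at +16. A toeprint at +31 is five codons further on, placing codon 6 (+16 to +18) in the P site and codon 7 in the A site.

What else could put a band there? RNA structure, cleavage or mispriming should also affect the thiostrepton lane, so a clean +31 position there largely dismisses them. The RNase inhibitor, primer and purification are likewise shared. DMSO at roughly 1–2% is usually tolerated, although just 0.5 µL of stock in your reaction would make it 10%, enough to disturb translation.

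The larger concern is the template and PURExpress themselves. Ribosomes can accumulate without any drug at slow codons, proline runs, codons short of charged tRNA or the stop codon, and such toeprints can be strong. Thiostrepton hides them, because it prevents ribosomes from getting that far. Even an inactive compound could therefore give your result, simply by letting ribosomes reach a natural pause, and it would do so in all three repeats.

For now, you can report a toeprint consistent with codon 6 in the P site and codon 7 in the A site, but these two lanes cannot establish it as the compound's stall. Before choosing mutations, run a drug-free reaction with matched DMSO, ideally beside a compound titration. If +31 rises with dose above the vehicle level, target codons 6 and 7 and the preceding residues. If it is equally strong with DMSO alone, it is a background pause.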